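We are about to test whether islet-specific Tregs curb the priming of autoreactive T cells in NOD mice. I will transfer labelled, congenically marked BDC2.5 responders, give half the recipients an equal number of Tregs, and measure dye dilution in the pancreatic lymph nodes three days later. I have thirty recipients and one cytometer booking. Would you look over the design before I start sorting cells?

Book three sessions and harvest five mice per arm on days 3, 4 and 5. Tregs appear to keep divided responders in the node while control cells move on, so your single sample could show more division despite real suppression.

Each day, obtain absolute responder counts and dye profiles from pancreatic nodes, spleen, pancreas and a non-draining node. A fuller draining node with emptier spleen and pancreas suggests retention. Fewer, less divided cells across sites, without extra apoptosis, support suppression. This timing comes from a different model, so check it with responders alone first.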